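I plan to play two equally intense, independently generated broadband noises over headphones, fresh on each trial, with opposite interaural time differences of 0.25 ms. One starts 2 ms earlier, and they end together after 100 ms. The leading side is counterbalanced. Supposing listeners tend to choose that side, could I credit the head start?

Best answer: A preference for one button can't explain it, since you counterbalance sides.

Crediting the onset treats the long shared portion as neutral, which is risky if listeners weight its moments unequally. When a noise overlaps its own copy at this delay, level differences alternate across frequency, and the overlap itself favors the lead. The probable reason is that momentary timing points toward the lead during envelope rises, which listeners seem to emphasize.

That requires one waveform to be a delayed version of the other. Yours are generated independently, so they form no fixed interference pattern, and once both are playing, nothing in the mixture identifies which began first. Their levels and endings match too. The onset is the only systematic distinction left, so you could attribute a reliable lead preference to the head start.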